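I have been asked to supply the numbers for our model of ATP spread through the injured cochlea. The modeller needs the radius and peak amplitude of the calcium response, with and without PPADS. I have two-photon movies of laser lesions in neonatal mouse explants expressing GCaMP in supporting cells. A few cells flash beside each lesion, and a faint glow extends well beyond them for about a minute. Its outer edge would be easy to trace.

I should ablate indicator-negative littermates before handing over any numbers. Damaged cochlear epithelium can brighten without GCaMP, probably because ATP shrinks supporting cells and alters the tissue's optics. That signal also lasts about a minute and is reduced by PPADS. Tracing the glow could therefore build an inflated radius and a false drug effect into every simulation.

I will match age, turn, depth, laser power, gain and lesion size, using several animals because the brightening is intermittent. At each distance from the lesion, I will subtract a quiet background and calculate ΔF = F − F₀, taking F₀ from the 30 seconds before ablation. Ratios alone would exaggerate the dim controls.

The radius will extend only as far as responses follow GFP-immunostained cells and clearly exceed the negative tissue. The PPADS reduction, measured at fresh sites within each cochlea alongside drug-free pairs, must also exceed that in negatives.

Evidence for this brightening is limited, and I have no correction factor to borrow. Until I measure it here, the model's inputs remain provisional.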